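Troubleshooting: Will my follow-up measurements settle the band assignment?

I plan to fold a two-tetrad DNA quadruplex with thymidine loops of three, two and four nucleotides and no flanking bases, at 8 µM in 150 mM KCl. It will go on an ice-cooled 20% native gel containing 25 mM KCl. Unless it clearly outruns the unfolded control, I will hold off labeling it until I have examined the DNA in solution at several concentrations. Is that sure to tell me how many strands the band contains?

It will tell you what the DNA forms in solution, but it cannot guarantee what travels through the gel. This DNA is mostly monomeric when dilute, yet it runs slightly behind unfolded strands, beside multimers, at about 15 to 20 bp on a duplex ladder. Its probable fold, an anticlockwise chair, is the likely reason, although association during the run has not been excluded. Your plan is the right one, so proceed as follows.

1. Record an imino NMR spectrum. Monomers give several peaks above 12.0 ppm, while multimers resonate mostly below 11.7 ppm. Expect multimers to be present at 400 µM, which is fifty times your folding concentration.
2. Transfer the sample into D2O, and record spectra immediately and the next morning. Two-tetrad monomers lose every imino signal at once, whereas multimers keep several overnight. If only a small fraction survives, suspect a mixture.
3. Using samples in ordinary water, dilute the DNA tenfold at constant potassium, and separately dilute the potassium tenfold at constant DNA. Assign peaks that gain relative intensity to the monomer. Potassium usually shifts the balance more.
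4. Heat and cool a sample at 8 µM in 150 mM KCl at 0.2°C per minute, following absorbance at 295 nm. Hysteresis points to multimers. Matching curves support a monomer at this concentration without excluding multimers in the NMR tube.
5. Equilibrate the DNA at about 1, 8 and 80 µM, and load equal amounts beside a known fast monomer and the same oligonucleotide in lithium. The lithium sample runs slightly ahead of unfolded DNA in potassium. A band that gains share or moves upward with concentration suggests association.

Give the most weight to matching each result to its DNA and potassium concentrations. If the solution tests agree, report a mostly monomeric quadruplex in dilute solution, and describe the band separately by its mobility.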